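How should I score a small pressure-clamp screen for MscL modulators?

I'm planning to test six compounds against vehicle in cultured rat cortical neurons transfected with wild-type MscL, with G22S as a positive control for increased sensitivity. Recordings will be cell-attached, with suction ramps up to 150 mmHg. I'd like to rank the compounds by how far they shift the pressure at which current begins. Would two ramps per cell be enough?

Two ramps scored for any current could make even your positive control look inactive. These patches give partial responses, which are bursts of small currents, and full responses, which are bigger, less noisy and close sharply on release. Both variants have partial thresholds just below your ceiling, which may itself squeeze them together. It is the full threshold that drops in G22S, by around 50 mmHg.

1. Pilot the controls. Run about ten identical ramps on a few patches of each variant, and plot waveform and threshold against cycle. Keep the late sweeps. Partial responses often give way to full ones, although that order is more an impression than a measured rule.

2. Set the protocol from the pilot. A few ramps suffice if responses are full and stable immediately. If thresholds keep sliding, match cycle numbers across groups and check excised patches. If the controls separate only in later, stable full responses, try ten or so standardized cycles, a starting number nobody has validated.

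3. Classify every sweep by waveform, with variant and compound hidden, and calculate sensitivity from full responses alone. This step matters most.

4. Use one value per cell, and book extra recordings because fewer cells will qualify. For every treatment, report how many patches never respond fully.

5. Cross-check in excised patches. G22S should open near 70 mmHg, within about 10 mmHg of its cell-attached full threshold. Wild type isn't known to agree that closely.

Compounds need not act as the mutation does, so inspect the waveforms under each treatment too. If you eventually want a compound that helps trigger firing, measure partial responses and spikes directly, since action potentials accompany only partial currents below about 50 pA in both variants.

For this screen, confirm that your controls separate, then rank compounds by their shift in full threshold from vehicle.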